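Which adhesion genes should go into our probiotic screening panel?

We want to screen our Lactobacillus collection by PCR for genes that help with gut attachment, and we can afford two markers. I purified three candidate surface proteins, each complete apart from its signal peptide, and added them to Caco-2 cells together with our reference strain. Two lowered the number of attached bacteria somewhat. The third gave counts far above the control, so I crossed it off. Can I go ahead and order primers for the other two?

Hold the order, because you may have discarded a real adhesin. A complete surface protein can reattach to bacteria while also gripping host cells. This bridging can raise adhesion tenfold or more and swamp any blocking. It could also be shrinking the effects of your other two candidates, so you cannot rank them yet.

1. Test each tagged protein separately on Caco-2 cells and intact bacteria by flow cytometry, with antibody-only controls.
2. For any that binds both, express just the predicted ligand-binding domain. With a lipoprotein, try removing the N-terminal region first.
3. Verify that the fragment still binds Caco-2 cells and gives only background on bacteria. This check matters most, as even weak bacterial binding can inflate counts.
4. Run the fragment, the complete protein and an irrelevant protein in parallel at 0.1–10 µg/ml, added with the bacteria for an hour.

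Divide bacteria per cell by the irrelevant-protein value to get R. Percent inhibition is 100 × (1 − R). If the third candidate's fragment inhibits while its parent enhances, put it back on your shortlist. Paralogs may share the blocked sites, so confirm your final markers by deletion and complementation if you can.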